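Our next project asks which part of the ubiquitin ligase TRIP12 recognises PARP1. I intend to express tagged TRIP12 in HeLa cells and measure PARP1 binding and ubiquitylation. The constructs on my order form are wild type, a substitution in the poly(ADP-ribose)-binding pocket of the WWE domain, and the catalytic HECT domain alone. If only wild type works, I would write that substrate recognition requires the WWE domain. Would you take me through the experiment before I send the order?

A quick verdict from those constructs could label the WWE domain essential when TRIP12 can manage without it. The substitution leaves an altered domain in place, and the HECT fragment removes most of the protein. Neither tests the absence of the WWE domain alone.

This matters for another ligase, DTX2. When it is overexpressed in HEK293T cells, its WWE point mutant does not induce modification of a tankyrase fragment and its catalytic core does not bind, but a WWE deletion binds and monoubiquitylates the fragment. That mismatch has not been established for TRIP12, so here is how to check.

1. Add an in-frame deletion of the WWE domain only. Choose its boundaries from a structure or structural prediction, and keep the sequence on both sides. This is the most valuable change to your order.
2. Transfect wild type, pocket mutant, deletion and empty vector in parallel at two or three doses, keeping total DNA constant. Include TRIP12 with an inactivated catalytic cysteine as a modification control.
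3. Blot the soluble lysates and select samples with similar TRIP12 levels. Equal DNA does not guarantee equal protein.
4. Measure binding by co-immunoprecipitation, relative to the TRIP12 recovered.
5. In separate samples, pull down tagged ubiquitin under denaturing conditions and blot for PARP1. Check PARP1 input too.
6. Subtract the empty-vector background from each readout, since the cells have their own ligases.

Should the deletion work at matched levels, report that the rest of TRIP12 is sufficient in that assay, whatever the pocket mutant does. Intact TRIP12 could still use the domain. Should it work only when more abundant, you cannot call the domain dispensable. Should it fail, examine its folding, for example by limited proteolysis beside wild type, before calling the domain required.

Add the deletion and the catalytic control, then send the order.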